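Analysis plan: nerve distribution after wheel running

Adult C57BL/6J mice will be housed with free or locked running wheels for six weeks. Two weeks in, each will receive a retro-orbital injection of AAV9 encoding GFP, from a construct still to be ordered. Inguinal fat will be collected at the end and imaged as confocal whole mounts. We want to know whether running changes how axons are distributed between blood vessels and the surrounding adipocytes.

Vector. We will use EF1α at 1e12 vector genomes per mouse, allowing four weeks for expression. The nominally pan-neuronal hSyn1 promoter can leave tyrosine hydroxylase (TH)-positive and CGRP-positive axons unlabelled in this depot, despite widespread endogenous synapsin. Anti-GFP amplification does not repair that omission, so changes in either class could pass unnoticed. CAG reaches both but gives more non-neuronal fluorescence.

Validation. Because laboratories report mixed results, a pilot will precede the main cohort. Whole mounts will be stained for GFP, TH and CGRP, with saline-injected mice defining autofluorescence. For each class, coverage will equal GFP-positive marker-positive length divided by total marker-positive length, calculated separately for bundles, vessels and parenchyma. A missing class will prompt a change of promoter or capsid. Background will be a secondary criterion.

Comparison. We will measure segments clear of fluorescent cells and compare the perivascular share of axon length, treating each mouse as one observation. Coverage will be reported for both groups. TH-positive fibres will not automatically be called sympathetic, since some sensory neurons express TH.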